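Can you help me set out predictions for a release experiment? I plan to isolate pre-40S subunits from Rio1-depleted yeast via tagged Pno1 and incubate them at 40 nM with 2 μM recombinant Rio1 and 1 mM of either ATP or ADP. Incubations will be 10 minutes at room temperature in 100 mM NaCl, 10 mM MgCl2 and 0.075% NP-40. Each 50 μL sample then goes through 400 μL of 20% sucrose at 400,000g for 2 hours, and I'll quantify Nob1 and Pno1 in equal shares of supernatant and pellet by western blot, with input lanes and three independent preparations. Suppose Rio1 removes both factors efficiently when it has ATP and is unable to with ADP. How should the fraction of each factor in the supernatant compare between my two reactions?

The supernatant fraction of both Nob1 and Pno1 should be much higher with ATP than with ADP. With efficient release, most of each factor should be in the supernatant after the ATP reaction, while most should pellet after the ADP reaction, apart from some background dissociation.

The cushion separates factors by whether they are still attached to the subunit. Two hours at 400,000g is ample to pellet pre-40S particles through such a short column. You might wonder whether so hard a spin would also bring down the released proteins, but at roughly 3–5S they sediment about ten times more slowly. In cold 20% sucrose they should travel only a few millimetres, entering the cushion while largely staying clear of the bottom. Collect all the liquid, including the cushion, as your supernatant.

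Rio1 is in fiftyfold excess over particles, so release does not depend on repeated turnover, and 1 mM nucleotide with 10 mM magnesium is plenty. Salt, detergent and handling are the same in both reactions, so any factor they dislodge should contribute a similar background to each.

For each factor, calculate supernatant divided by supernatant plus pellet, using bands in the linear range, and check that the sum approximates the input. Across your three preparations, that fraction should rise with ATP for both proteins, with a matching loss from the pellet.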